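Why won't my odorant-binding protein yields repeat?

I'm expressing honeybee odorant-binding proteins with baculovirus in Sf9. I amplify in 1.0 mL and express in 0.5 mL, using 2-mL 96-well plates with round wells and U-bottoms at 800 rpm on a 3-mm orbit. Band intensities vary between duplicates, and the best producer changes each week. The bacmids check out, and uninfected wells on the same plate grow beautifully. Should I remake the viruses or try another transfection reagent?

Scatter like this can arise when infected cells swell and sink while their uninfected neighbors stay suspended. Settling speed follows diameter squared, so cells a quarter wider fall about 1.6 times as fast. Your controls never swell, which is why they can look perfect.

Before replacing anything, stop a plate containing swollen cells and look straight away for sediment. Count cells from the top of a well, pipette to resuspend, and recount. A jump confirms settling.

Then move to 1,200 rpm for the whole workflow. Your current setting provides less than half that acceleration, and fear of shear is no reason to keep it. Repeat the amplification at the new speed, because your stocks may be uneven too. Switching to Hi5 won't help at 800 rpm, as they also settle.

The 1,200 figure is one lab's optimum for your plate geometry and orbit, so repeat the counts, check viability and make sure the seal stays dry. Include a flask for comparison. Suspect the viruses if scatter persists once the cells stay up.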